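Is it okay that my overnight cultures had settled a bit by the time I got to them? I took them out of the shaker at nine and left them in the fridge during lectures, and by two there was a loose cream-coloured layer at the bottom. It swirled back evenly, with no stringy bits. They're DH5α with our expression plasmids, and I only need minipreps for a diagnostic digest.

Yes, that's completely normal, so go ahead with the minipreps. E. coli settle once the shaking stops, and a loose cream layer that swirls back evenly is just your cells. Five hours in the fridge won't harm the plasmids or affect the digest.

Swirl each tube just before taking your usual 1.5 to 5 mL, then pellet and prep as normal. If you run out of time today, pour off the medium and freeze the pellets at minus 20 °C, where they will keep for weeks.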